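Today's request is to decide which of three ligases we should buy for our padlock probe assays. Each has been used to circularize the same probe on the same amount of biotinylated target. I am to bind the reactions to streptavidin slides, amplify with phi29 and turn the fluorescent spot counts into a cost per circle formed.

That cost depends on each captured circle giving one spot. In plain buffer on this glass, products sprawl into dim patches with several peaks, so I would lose some and count others twice. I will amplify all three with 15% PEG 4000, using 15 µl of 50% stock per 50 µl, to get roughly one bright, round spot apiece. Compaction oligonucleotides fall far short of that. Then I can divide total spots by the separately measured capture fraction, and divide each reaction's price by the resulting circle number.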